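A hasty reader blames technique when one brand of the protein alpha-1-antitrypsin makes blood cells release something anti-inflammatory and another does not. Yet the brands probably differ in whether purification has freed a sulfur group, which matching their concentrations cannot correct.

Similarly, a plant mutant's low zinc can depend on citrate, a metal binder present in some premixed media but absent from the standard recipe. In both cases, a product's name gives an incomplete account of its chemistry.

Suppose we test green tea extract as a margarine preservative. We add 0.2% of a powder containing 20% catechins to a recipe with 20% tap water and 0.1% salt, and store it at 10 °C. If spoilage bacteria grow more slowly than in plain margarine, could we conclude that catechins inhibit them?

Here too, a whole product is tested and only its named ingredient is credited, although anything else in it can act.

| Named material | Overlooked property | Affected result |
|---|---|---|
| Antitrypsin | Probably sulfur state | Inflammatory signal |
| Plant medium | Citrate | Zinc content |
| Catechins | Powder's acidity | Bacterial growth |

Acidity slows many bacteria by itself, so the catechins could receive credit they have not earned.

The fact to learn is that commercial green tea extract can be far more acidic than its catechins imply. They suggest pH 6 to 7, but this dose can take the water phase from 7.8 to about 4.3, possibly because the supplier adds stabilising acid. That figure rests on one product, so measure yours. Melt each margarine at 80 °C, draw off the water and read it at room temperature. Then compare growth against an extract-free margarine acidified to the same pH.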